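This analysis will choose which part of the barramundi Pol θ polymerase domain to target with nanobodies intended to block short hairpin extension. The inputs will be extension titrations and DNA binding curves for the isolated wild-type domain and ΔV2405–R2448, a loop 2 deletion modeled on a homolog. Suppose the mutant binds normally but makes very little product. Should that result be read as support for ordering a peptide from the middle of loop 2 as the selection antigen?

That result will not justify the order. The deletion also removes the hinge arginine R2448, whose loss causes the defect, while the loop body is dispensable for this reaction. Normal binding does not separate the two.

Before ranking targets, we will map the endpoints onto a DNA-bound structure and titrate an interior deletion, ΔP2402–P2441, and an arginine-only add-back, ΔV2405–M2447, beside the original pair. Both retain near wild-type activity. Rescue identifies a needed residue, though it cannot promise an inhibitory nanobody. Once our preparations confirm it, we will prioritize the boundary over the mid-loop peptide.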